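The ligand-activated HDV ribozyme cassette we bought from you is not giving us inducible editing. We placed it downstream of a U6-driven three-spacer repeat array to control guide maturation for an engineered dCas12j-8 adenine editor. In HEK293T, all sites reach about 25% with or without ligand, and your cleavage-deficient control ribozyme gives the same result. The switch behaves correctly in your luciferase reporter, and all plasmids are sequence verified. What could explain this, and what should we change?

Most likely, your guides work without ribozyme cleavage, as the cleavage-deficient control indicates. Engineered dCas12j-8 base editors can use a plain repeat-spacer array in HEK293T, and a downstream ribozyme only trims its 3′ end, so your switch controls a step the editor doesn't need. How the guides become functional is unknown. The editor may use unprocessed RNA, or host nucleases may release guides. Editing doesn't prove self-processing, which in vitro requires the RuvC site that dCas12j mutations disable.

To confirm, compare your construct with a ribozyme-free array, with and without ligand. Equal editing shows that the cassette is dispensable.

I would keep the bare array and move control to the editor. Try the switch in its mRNA, copying the placement from the luciferase reporter. In a 3′ UTR, ligand-induced cleavage should turn editing off. For editing that turns on with ligand, use a doxycycline-inducible editor, starting at 10 to 1,000 ng/mL. Check uninduced cells over time, since leaky edits accumulate.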